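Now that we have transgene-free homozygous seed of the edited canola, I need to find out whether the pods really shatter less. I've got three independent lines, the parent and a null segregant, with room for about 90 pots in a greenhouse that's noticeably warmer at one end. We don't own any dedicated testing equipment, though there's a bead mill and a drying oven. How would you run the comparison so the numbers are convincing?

I'd use the bead mill for a random impact test, shaking pods with steel balls and timing how quickly they open.

Grow 18 blocks of five pots along the temperature gradient, with one plant of each genotype randomized within each block. Tag flowering dates and collect 20 undamaged, fully mature pods from the middle of each main raceme. Moisture strongly affects shattering, so dry everything at about 30 °C to constant weight and store it sealed over silica gel.

Using spare parent pods, find a setting that opens half in about 30 seconds. Pods must tumble freely, so if the mill's jars are too small, use a larger jar on a reciprocating shaker. Count opened pods after cumulative times of 10, 20, 40, 80 and 160 seconds, continuing for tough samples. Test coded samples block by block, with a fixed definition of open, such as one detached valve.

Estimate each plant's time to 50% opening and analyze its logarithm with genotype and block in the model, treating plants as the replicates. Record pod length too, since it can affect breakage. The convincing result is all three lines outlasting both controls, with the null segregant matching the parent. Report effect sizes with confidence intervals, and save claims about harvest losses for a field trial.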